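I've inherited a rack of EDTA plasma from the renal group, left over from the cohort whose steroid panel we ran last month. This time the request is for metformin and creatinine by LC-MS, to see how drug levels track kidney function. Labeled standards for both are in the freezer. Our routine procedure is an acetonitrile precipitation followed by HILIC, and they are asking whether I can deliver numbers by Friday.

Is there any reason to do more than the routine crash? For a broad panel of steroids, conjugates and prostaglandin metabolites, I would give plasma a short proteinase K treatment first. Many of those compounds ride on albumin or binding globulins and can end up in the pellet with them.

The tubes are the same, but the analytes are now metformin and creatinine. Both are small, very polar and negligibly bound to plasma proteins. They are already dissolved in the plasma water, so there is no bound pool for an enzyme to release. Digesting would only cost time and put extra peptides into my extract.

So I'll follow our usual procedure. I'll add the labeled standards, mix in three volumes of cold acetonitrile, centrifuge and inject the supernatant onto the HILIC column. Calibrators, blanks and low, middle and high controls will go into the batch as always. Provided those pass, I'll report the concentrations as measured. I'll tell the group that Friday is realistic.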